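**Study guide: who is left to count?**

It is easy to read vigorous growth as successful editing in yeast. With a CRISPR plasmid containing two GAL1 promoters, though, the largest colonies are often unedited. The repeats probably recombine, ridding those cells of burdensome editing machinery.

In human cultures given a gene editor with polyethylenimine, a falling edited fraction suggests a harmful edit. It can happen with harmless edits too, probably because heavily dosed cells lag. Both populations seem to drift towards cells that avoided a cost.

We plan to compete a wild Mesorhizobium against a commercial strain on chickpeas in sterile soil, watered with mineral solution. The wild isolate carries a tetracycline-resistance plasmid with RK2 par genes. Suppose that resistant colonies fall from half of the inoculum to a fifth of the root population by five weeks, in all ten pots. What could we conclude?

Once more, something nonessential must survive prolonged multiplication, which allows cells free of it to build up.

- The plasmid corresponds to the yeast's editing machinery.
- Plasmid-free Mesorhizobium corresponds to the lightly dosed human cells.
- Blaming the isolate corresponds to blaming the edit.

We could thus dismiss a capable competitor, and agreement among pots would not protect us.

Some wild Rhizobium isolates readily lose par-stabilised plasmids. In Mesorhizobium this is a suspicion, but it must be tested before concluding anything about competitiveness. Colony size is no guide here. Grow the marked isolate alone without antibiotic, for 20 generations in culture and five weeks on chickpeas. Plate nonselectively and patch at least 100 colonies onto tetracycline. Near-complete retention on plants would support a real decline. Otherwise, fingerprint sensitive colonies from the mixtures and restore the isolate's own cells to its count.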